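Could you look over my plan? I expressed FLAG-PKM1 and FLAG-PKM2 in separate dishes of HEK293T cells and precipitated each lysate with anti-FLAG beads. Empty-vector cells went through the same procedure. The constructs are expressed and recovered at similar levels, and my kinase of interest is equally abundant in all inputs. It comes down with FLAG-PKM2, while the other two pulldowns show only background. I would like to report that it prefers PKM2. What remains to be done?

Your design supports that reading, so you can go on to quantify it.

Isoform assignments become doubtful when the bait is captured with an antibody against the isoform itself. Such an antibody can look selective on a Western blot yet precipitate the sister isoform from native lysate, along with its partners. That situation calls for blotting the pulldown for the sister and repeating it in bait-knockout cells. You captured through FLAG, however, and only one isoform carries the tag in each dish. Your beads never have to distinguish PKM1 from PKM2, so you do not need a knockout line for this comparison.

1. Repeat the experiment with independent transfections, keeping the empty-vector control.
2. Run inputs and eluates together, and use unsaturated exposures.
3. Subtract the empty-vector background from each kinase band, then divide by the FLAG signal in that eluate.
4. Compare the two ratios within each experiment.

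If the difference holds, report that the kinase associates preferentially with tagged PKM2 in these cells. The pulldown does not establish whether the contact is direct.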